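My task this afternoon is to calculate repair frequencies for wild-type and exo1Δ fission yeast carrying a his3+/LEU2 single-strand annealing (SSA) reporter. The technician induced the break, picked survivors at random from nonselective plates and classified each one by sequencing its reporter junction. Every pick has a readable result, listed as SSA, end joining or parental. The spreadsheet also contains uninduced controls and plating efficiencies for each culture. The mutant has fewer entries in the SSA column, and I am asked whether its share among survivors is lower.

A quick tally would undercount SSA if these labels came from growth without leucine. Colonies can carry rebuilt LEU2 yet fail on a replica, and in a resection mutant I would want the double negatives genotyped before calling them end joining. These labels, though, already come from junction sequences, and the colonies were picked without selection. A clone with a silent LEU2 would still be in the SSA column. I can use the categories directly.

For each culture, I will divide SSA clones by all clones sequenced and correct for the uninduced background. I will tabulate end-joining and parental sequences alongside them, remembering that a parental sequence could be either uncut or precisely rejoined. Then I will compare strains across independent cultures and give a confidence interval for the difference.

Survival gets its own column, calculated as induced over uninduced plating efficiency. If the interval supports a decrease, I will report that a smaller share of mutant survivors carries the SSA product. No further colony testing is needed for that answer.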